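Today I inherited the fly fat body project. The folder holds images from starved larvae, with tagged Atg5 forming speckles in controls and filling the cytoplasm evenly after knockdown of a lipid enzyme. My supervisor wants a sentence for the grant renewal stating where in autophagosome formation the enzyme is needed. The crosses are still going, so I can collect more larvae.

My instinct is to write "recruitment", but would Atg5 stuck on countless tiny membranes look any different? It would not, even if more were bound than usual. I need fat bodies from identically starved control and knockdown larvae, homogenized without detergent and spun into soluble and membrane fractions. I will blot early Atg proteins against a membrane marker, check totals, and measure lipidated Atg8a separately. Depletion from membranes alone would favor faulty recruitment or retention. Continued association with reduced lipidation would point further along the pathway. Until then, my sentence says only that visible speckles disappear.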